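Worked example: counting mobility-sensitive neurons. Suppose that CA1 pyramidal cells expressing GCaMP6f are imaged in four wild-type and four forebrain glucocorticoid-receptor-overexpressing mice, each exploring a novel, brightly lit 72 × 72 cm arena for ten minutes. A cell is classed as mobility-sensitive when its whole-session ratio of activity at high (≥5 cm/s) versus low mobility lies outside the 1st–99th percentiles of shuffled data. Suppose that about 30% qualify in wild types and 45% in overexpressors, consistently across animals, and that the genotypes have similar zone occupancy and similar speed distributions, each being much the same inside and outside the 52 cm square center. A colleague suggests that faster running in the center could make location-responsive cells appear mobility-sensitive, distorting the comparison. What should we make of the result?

Let's draw out what the colleague's explanation needs. We take a cell that fires only in the center and ignores speed. If the mouse usually runs there and rests at the edge, that cell's activity falls disproportionately in high-mobility frames. Shuffling breaks the association, so the cell could pass our test. With CA1 full of place cells, this is a reasonable thing to ask.

Now we put in the facts. Speed distributions are much the same inside and outside the center, so high- and low-mobility frames contain about the same share of center time. Our center cell contributes equally to both sides of the ratio, which stays near one. The genotypes also have similar occupancy and speeds, so neither gets appreciably more opportunity for this misclassification. To explain the gap, we would need an extra 15% of all cells pushed over threshold in overexpressors, and the required link between zone and speed is missing.

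Could something finer do it, such as a mouse pausing in one corner that holds a cell's place field? That could misclassify some cells in either group. But it would have to happen much more often in overexpressors, consistently across animals, and nothing in the behavior points that way.

We can also size up chance. The two tails admit about 2% of cells, provided the shuffle preserves the slow time course of calcium signals, as circular shifts do. Both 30% and 45% are far above that.

So we should take the result as it stands. Overexpressors have a larger fraction of mobility-sensitive CA1 cells by this criterion in this arena, by about 15 percentage points, or 1.5-fold. Faster running in the center does not explain it, because these mice do not run appreciably faster there.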